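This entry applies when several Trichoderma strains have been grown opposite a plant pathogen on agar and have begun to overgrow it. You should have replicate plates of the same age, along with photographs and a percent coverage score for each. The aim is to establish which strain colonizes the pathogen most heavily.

Ranking by coverage can make unequal colonizers look alike, because it overlooks dense or buried growth.

1. Harvest all mycelium within the pathogen's outline, including the bottom layer, since invasion can follow the agar.
2. Weigh, freeze and homogenize it, so the weighed portion you extract represents everything.
3. Run absolute qPCR with known standards and a Trichoderma-specific target of equal copy number across strains, so counts are comparable.
4. Multiply copies per reaction by dilution factor × (elution volume/template volume) × (harvest mass/extracted mass), because whole-colony totals are what you compare, on a log10 scale.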